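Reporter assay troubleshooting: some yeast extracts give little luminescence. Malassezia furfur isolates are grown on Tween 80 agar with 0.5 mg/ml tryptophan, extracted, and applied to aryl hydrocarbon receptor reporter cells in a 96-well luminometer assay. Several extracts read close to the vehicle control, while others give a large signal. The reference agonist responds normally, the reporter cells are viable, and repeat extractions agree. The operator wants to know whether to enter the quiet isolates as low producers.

An extract contains only what the yeast made on its growth medium, and that depends on strain, carbon, inorganic sulfur and nitrogen. This agar can understate a capable producer at this dose. Reporter controls cannot reveal a shortfall that arose before extraction.

To resolve it, regrow the whole panel at 30 °C on peptone-free mDixon with 0, 0.1, 0.25 and 0.5 mg/ml tryptophan. Add no ammonium. Extract uninoculated medium as a blank, adjust for yeast growth, and compare each extract with its tryptophan-free counterpart within the reporter's unsaturated range.

Grow any isolate that remains quiet for about ten days on a second base. Per litre, use 15 g glucose, 1 g KH2PO4, 0.5 g KCl, 0.5 g MgSO4, 4 ml Tween 60, 1 ml Tween 20, 4 g ox bile and 20 g agar, plus tryptophan.

Enter an isolate as low only if it grows comparably and shows little colour and activity on both. Evidence for the medium effect is sparse and mainly visual, so assay the original extracts alongside.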